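An ingredient can matter greatly and still have little effect when added, if the sample already provides it. A trimmed helicase, an enzyme that separates DNA strands, may work without added ATP even after overnight dialysis. It probably carries bound fuel through purification, and longer dialysis may bring a need for ATP into view.

Living cells can also manufacture the ingredient. Dendritic cells fed a self protein may stimulate a T cell receptor little better than unfed ones, probably because they already present fragments of their own version. In both examples, a high baseline probably disguises a real dependence.

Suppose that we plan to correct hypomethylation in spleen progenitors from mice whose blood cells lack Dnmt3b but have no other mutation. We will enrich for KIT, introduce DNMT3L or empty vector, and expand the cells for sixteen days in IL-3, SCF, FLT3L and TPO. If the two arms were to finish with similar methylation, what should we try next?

Similar endpoints can mean that neither arm responded or that both did, and the second possibility arises whenever the recipient makes what the treatment is meant to deliver. These cells retain the methyltransferase DNMT3A. It could lift the control as stowaway fuel seems to drive the helicase, leaving DNMT3L wrongly labelled inactive. The dendritic cell is the closer match, since a continually renewed supply cannot be washed away. Nor would deleting it reveal a rescue, because DNMT3L works through DNMT3A.

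In marrow progenitors, two weeks in these cytokines partly restores methylation with empty vector alone, provided that functional DNMT3A remains. Dnmt3a-null controls stay nearly flat, and the probable explanation is that culture keeps the enzyme highly expressed. Whether spleen cells behave this way needs checking.

Before raising the vector dose, therefore, compare the day-sixteen control with fresh mutant and wild-type spleen progenitors over one fixed set of regions. Include a wild-type DNMT3A arm to see how much further methylation can go. If the control has not risen, examine DNMT3L expression. If it has, size the repeat for the gap that remains, allowing about four times the replicates if half the original deficit has gone.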